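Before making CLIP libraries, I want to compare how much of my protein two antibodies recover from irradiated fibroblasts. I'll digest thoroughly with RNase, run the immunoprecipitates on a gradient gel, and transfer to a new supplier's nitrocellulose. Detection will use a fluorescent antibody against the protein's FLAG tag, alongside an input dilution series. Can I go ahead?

Changing a supposedly neutral solid is worth a thought, because it may catch things you didn't intend. Certain synthetic inhibitors, for example, attach to pull-down beads and spoil comparisons between compounds. In CLIP, some nitrocellulose products keep non-crosslinked RNA, even products with little contamination of their own. When the RNA is labelled, this adds roughly 8% to the picture, sometimes 20% or more, and makes crosslinking look better than it is.

For that error to arise, the retained RNA must produce a signal. Yours carries no label, and your detector recognises a peptide tag, so free RNA has no way of being counted as recovered protein. Go ahead with the new membrane as an ordinary western blot. Read both bands against the input dilutions, and choose the antibody that recovers more.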